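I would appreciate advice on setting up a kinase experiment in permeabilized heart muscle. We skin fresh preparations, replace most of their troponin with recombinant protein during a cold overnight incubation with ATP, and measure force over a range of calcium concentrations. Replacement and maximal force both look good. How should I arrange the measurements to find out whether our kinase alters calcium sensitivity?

The overnight exposure of fresh muscle to ATP matters most here. Endogenous kinases probably survive skinning and modify the incoming troponin I despite the cold. Together with residual native protein, this can leave almost one phosphate per molecule and pre-empt your kinase's effect.

Place a dephosphorylation step between exchange and measurement, so that phosphate has little time to return. Wash the mounted preparation three times in rigor buffer to eliminate ATP, then three times in EGTA-free rigor buffer containing 1 mM MnCl₂. Add lambda phosphatase to 3,000 units/mL and leave it for 60 minutes at room temperature. Follow with three ten-minute changes of relaxing solution, adjust sarcomere length and record without delay. Apply your kinase and repeat the curve on the same preparation.

Support for this comes from limited work in rat, so use Phos-tag Westerns to establish that your baseline and a time-matched control without added kinase stay below 0.1 mol Pi/mol. The phosphatase acts on several myofilament proteins, so a later shift need not come from troponin I alone.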